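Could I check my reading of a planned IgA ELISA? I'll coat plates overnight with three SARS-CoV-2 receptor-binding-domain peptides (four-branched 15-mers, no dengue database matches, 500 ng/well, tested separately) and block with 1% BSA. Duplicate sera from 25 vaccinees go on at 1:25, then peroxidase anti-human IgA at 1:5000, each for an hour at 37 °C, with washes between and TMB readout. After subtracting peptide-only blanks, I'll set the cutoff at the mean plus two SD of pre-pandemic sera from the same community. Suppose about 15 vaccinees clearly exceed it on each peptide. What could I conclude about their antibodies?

The reading rests on what your cutoff represents. Peptide-only blanks remove signal from the conjugate and substrate, while the pre-pandemic sera, run the same way, show how much IgA sticks at 1:25 in people who never encountered SARS-CoV-2 or its vaccines.

Could antibodies left by dengue infection be binding the peptides and passing as SARS-CoV-2 IgA? The lack of database matches makes a shared linear epitope unlikely, although a sequence search can't exclude every mimic. The stronger protection is that your controls come from the same community. They should have broadly the same dengue history as your vaccinees, so any binding from that source is already built into their mean and SD. It would raise the cutoff, tending to cost you weak positives.

For dengue to explain your result, the vaccinees would need much more cross-reactive IgA than their neighbours had, and it would have to recognise three separate peptides, none resembling a dengue sequence. Nothing here suggests that. Chance doesn't come close either. A cutoff of mean plus two SD should let through roughly one of 25 negative sera, perhaps two with a skewed background, and you have about 15 clearly above it on each peptide.

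So you could conclude that about 60% of these vaccinees have serum IgA recognising each receptor-binding-domain peptide above the pre-pandemic background, consistent with a response to SARS-CoV-2 spike acquired through vaccination or any infection they also had. All three peptides carry linear epitopes commonly recognised by IgA in this group.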